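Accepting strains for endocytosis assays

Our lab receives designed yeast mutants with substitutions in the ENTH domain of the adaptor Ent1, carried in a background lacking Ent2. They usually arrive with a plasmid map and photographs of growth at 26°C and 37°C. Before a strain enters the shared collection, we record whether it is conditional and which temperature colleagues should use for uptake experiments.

The ENTH domain binds PI(4,5)P2, a lipid that becomes more abundant with heat. Extra lipid may compensate for a faulty pocket, so the 37°C photograph need not show a strain at its worst.

1. Spot every arrival with wild type at 26, 30, 35, and 37°C, and score on day two. Include apparently normal strains, because a failure confined to 35°C is invisible in the supplied photographs.
2. Put a calibrated thermometer beside the plates, because a two-degree error could change the answer.
3. Repeat any failure followed by recovery at a higher temperature. The pattern can be real, but the slim evidence for it comes from another protein.
4. Enter all four results, and assign the temperature of poorest growth as restrictive for conditional strains. Defaulting to 37°C could leave colleagues assaying a protein that still works.
5. Retest after truncation, tagging, or integration, because construct and dosage can alter the profile.
6. Ask anyone screening for new alleles to use both warm temperatures from the outset, because we can test only the colonies they keep.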